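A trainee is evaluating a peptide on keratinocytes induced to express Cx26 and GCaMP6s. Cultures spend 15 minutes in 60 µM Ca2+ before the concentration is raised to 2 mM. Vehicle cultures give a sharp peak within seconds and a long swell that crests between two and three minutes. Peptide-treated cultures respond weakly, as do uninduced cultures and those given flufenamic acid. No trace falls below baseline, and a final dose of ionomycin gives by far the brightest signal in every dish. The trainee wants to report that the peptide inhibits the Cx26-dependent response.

Question 1. Could the starting buffer explain the weak responses?

Answer: It does not explain them here. The buffer becomes suspect when unblocked keratinocytes give only an early spike. Most of the integrated signal comes from the later wave, which may reflect release from internal stores, and preincubating at 20 µM can abolish it even though low calcium opens hemichannels. Active channels can then look nearly silent. These vehicle cultures started at 60 µM and show both phases, so the buffer supports the full response. The trainee should keep it and analyze the data normally.

Question 2. How should each replicate be run and scored?

Answer: Induce expression for about 24 hours, and equilibrate a confluent culture in the same 60 µM buffer for 15 minutes at room temperature. Collect a 20-second baseline at one frame per second, and call its mean F0. Bring Ca2+ to 2 mM and image for ten minutes. Apply about 0.4 µM ionomycin and confirm that its peak clearly tops both earlier peaks, which shows that they did not saturate the indicator.

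Next, average ΔF = F − F0 over the cells and divide by the peak ionomycin ΔF. Integrate from the calcium addition until just before ionomycin to obtain the area, A. Use each culture only once, and run vehicle, uninduced and 100 µM flufenamic acid controls alongside, plus a selective blocker if available. The percentage reduction is 100 × (1 − mean peptide A/mean vehicle A).

Question 3. What may the trainee conclude?

Answer: The proposed conclusion stands. The controls tie the response to induced Cx26, and the peptide reduces it. Traces dipping below baseline would have called for a dye uptake cross-check, but none did. The figure should be reported as a reduction in integrated calcium response, because area need not be proportional to the number of open channels.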